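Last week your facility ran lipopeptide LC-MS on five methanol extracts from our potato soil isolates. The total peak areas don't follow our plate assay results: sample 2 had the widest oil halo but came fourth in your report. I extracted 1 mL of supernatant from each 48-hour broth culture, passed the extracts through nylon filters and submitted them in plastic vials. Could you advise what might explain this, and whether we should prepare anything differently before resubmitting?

The likeliest explanation is that the two tests measure different things, so please hold off resubmitting all five. We would consider these causes, in order:

1. Production differs between agar and broth. Sample 2 may do better on plates or peak at another time. Extract agar plugs from its halo, and sample broth at 24, 48 and 72 hours.
2. The isolates make different compounds. A mobile surfactant gives a wide halo at low amounts, while a poorly soluble one may stay near the colony. Ionisation also varies between families, and a lipopeptide method can miss glycolipids. Ask us to review the existing data by family. Proper quantification needs matching standards.
3. Material was lost in preparation. Nylon can bind lipopeptides, and some remain with the cells or foam. Centrifuge extracts at about 15,000 g for 10 minutes instead of filtering, and use glass vials, although plastic is a lesser concern in methanol.

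The quickest check is oil displacement on sample 2's supernatant and on its extract before and after filtration. Dry the extracts and redissolve them to the original volume in pH 8 buffer, since methanol interferes. Weak supernatant points to growth conditions, a fall during preparation indicates losses, and strong activity throughout suggests a different compound, which we would pursue with full scans in both polarities.

To see whether the halos underrate the other four, vortex a similar amount of unsprayed growth from each of the five in 500 µL of water and compare 20 µL drops on Parafilm after one minute. A wide drop despite a small halo suggests surfactant retained at the colony.

When resubmitting, include triplicate cultures, their optical densities, a medium blank and ideally a sample spiked with surfactin before extraction.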